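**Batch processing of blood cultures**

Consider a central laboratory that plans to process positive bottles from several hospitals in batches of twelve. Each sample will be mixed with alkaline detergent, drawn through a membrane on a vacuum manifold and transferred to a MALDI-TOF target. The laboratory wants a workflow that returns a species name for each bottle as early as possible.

Rapid preparation alone can leave particular species unnamed. With Brij 97/CAPS lysis and a filter wand, most bacteria are identified, but *Cutibacterium acnes* is missed, as *Neisseria meningitidis* often is in seeded bottles. Both are identified from colonies.

Laboratories' results differ, so assume neither outcome for a manifold. Compare direct and colony readings from a few seeded, blood-containing bottles, handling meningococci in a biosafety cabinet. Expect correct colony names, and rely on these wherever membranes fail. With every batch, subculture each bottle's untreated broth, including anaerobically, and resolve blanks from colonies.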